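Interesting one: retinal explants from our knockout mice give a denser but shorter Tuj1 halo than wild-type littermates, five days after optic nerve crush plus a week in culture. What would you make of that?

My first reading is that the knockout shifts growth toward sprouting or branching at the expense of elongation. A prior crush normally primes ganglion cells to extend long axons, so the gene could be involved in that response. Density and length are separate phenotypes, though, and total Tuj1 area could hide both.

These are the explanations I'd work through, in order:

- The axons may branch more or bundle less. Count crossings at 100, 250, 500 and 1,000 µm from the edge and trace some isolated fibers. Extra branch points indicate branching, while thinner, more numerous fibers at the edge could be looser bundles.
- More ganglion cells may survive and send out axons. Day five is about when death accelerates after crush, so count RBPMS-positive cells in flat mounts then, and in explants at the end. Normalize axon counts to survivors, and check uninjured retinas for a developmental difference. Survival alone wouldn't readily explain the shorter reach.
- Axons may extend slowly, start late or stall. Phase images on days 2, 4 and 7 will separate these, and a few hours of time-lapse will give you growth rates.
- Part of the halo may be migrating glia, which can express βIII-tubulin themselves or keep axons near the explant. This is probably less of an issue after crush than after ischemia, but the knockout could change that. Co-stain with GFAP and DAPI, since glial processes often lack a visible nucleus, and if glia contribute, count only thin, GFAP-negative fibers.

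I'd start with the ring counts on your existing images, blinded, plus the mean length of the ten longest axons per explant. Curves that cross, with the knockout higher close in and lower farther out, would support your impression. Check that explant size and retinal position match, and that the pattern holds across litters with the mouse as n.

For the next experiment, I'd run crushed and uncrushed eyes from about six mice per genotype. A difference appearing only after crush points to the injury response, whereas one in both suggests a general growth phenotype. If it holds, low density cultures or ganglion cell specific deletion would test whether it's intrinsic to the neurons.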